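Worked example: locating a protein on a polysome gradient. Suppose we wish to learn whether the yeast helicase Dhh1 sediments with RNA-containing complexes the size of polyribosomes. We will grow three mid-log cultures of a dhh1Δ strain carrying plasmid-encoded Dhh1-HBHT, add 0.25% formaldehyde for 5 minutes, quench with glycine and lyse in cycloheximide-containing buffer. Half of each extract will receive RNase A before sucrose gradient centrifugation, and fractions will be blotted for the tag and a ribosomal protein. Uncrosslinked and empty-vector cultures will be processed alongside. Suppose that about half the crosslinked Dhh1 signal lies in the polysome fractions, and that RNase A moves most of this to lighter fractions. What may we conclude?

I'll start with the tag, since it is the thing I actually detect. It could weaken Dhh1's interactions, and plasmid expression could alter its abundance. But to mislead me here, the construct would have to create RNA-dependent binding for about half the protein. Dhh1 is already an abundant RNA-binding protein, and a damaging tag is more likely to lose binding than to invent that much. Rescue of the dhh1Δ growth defect, compared with the empty vector, is an easy check with the strains in hand. The tag is also biotinylated, so streptavidin detection would reveal yeast's own biotinylated proteins, but the empty-vector lanes identify those.

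Formaldehyde does more than preserve existing contacts, as it can trap bystanders or build aggregates. Still, 0.25% for five minutes followed by a quench is mild, and seems unlikely to attach half of a protein to chance neighbours. Aggregates held together by protein crosslinks should also stay heavy after RNase, whereas most of this signal moves. A weaker heavy signal without crosslinking would be unsurprising for a helicase that lets go during a long spin.

RNase A cuts the mRNA between ribosomes, but it also cuts RNA in ribosome-free particles, so it demonstrates dependence on RNA without identifying the carrier. The ribosomal protein blot will show that polysomes collapsed, though not that Dhh1 touched them. That would limit a claim of direct ribosome binding, but my question is only about size and RNA content.

I can therefore conclude that, in mildly crosslinked mid-log cells, a substantial share of tagged Dhh1 sediments in RNA-dependent complexes the size of polyribosomes, and that native Dhh1 probably does likewise. This is consistent with Dhh1 being on translated mRNAs. I'd report the half as the share recovered under these conditions, without treating it as an exact occupancy in living cells.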